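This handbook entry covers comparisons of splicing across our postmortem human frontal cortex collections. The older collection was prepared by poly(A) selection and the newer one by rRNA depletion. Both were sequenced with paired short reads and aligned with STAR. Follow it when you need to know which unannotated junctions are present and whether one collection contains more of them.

1. Run EASTR on each alignment file before assembly. STAR invents introns between nearby similar repeats, and these can pass motif, overhang and recurrence filters.
2. Remove alignments it flags for similar flanks and multiple genomic copies. Repeat overlap alone is insufficient, because some such junctions are real.
3. Screen the guide annotation, which can contain the same errors.
4. Report each collection's flagged fraction. Expect it to be roughly five to eight times higher after depletion, which retains more intronic RNA.
5. Recount distinct junctions before comparing, since only the remaining excess could be biological.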